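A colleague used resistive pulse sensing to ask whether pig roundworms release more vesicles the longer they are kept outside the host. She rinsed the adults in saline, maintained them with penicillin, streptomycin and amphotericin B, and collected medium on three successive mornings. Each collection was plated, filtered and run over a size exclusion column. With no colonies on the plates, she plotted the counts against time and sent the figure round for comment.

Each pulse arises when an object of suitable size crosses the pore, whether it is a vesicle or a small bacterium. Mycoplasma carried in with the worms could survive her drugs, pass the filter and leave the column with the vesicles, all without forming colonies on routine agar. Any change in its numbers would then look like a change in secretion. Her figure may be right, but plating cannot establish that, and neither could an endotoxin assay.

She should test retained medium by PCR and repeat the time course with ciprofloxacin present from the outset. The wash is 0.9% saline at 37 °C, holding 10 µg/mL ciprofloxacin, 200 U/mL penicillin, 200 µg/mL streptomycin and 1.25 µg/mL amphotericin B. It is renewed for four 15-minute rounds and three 60-minute rounds. Every morning's serum-free RPMI needs the same drugs at half dose.

Each time point must pass its own mycoplasma assay and plate before being plotted, as particles. Since the regimen's evidence is sparse, parallel flasks lacking ciprofloxacin would help reveal effects on contamination, motility and output.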